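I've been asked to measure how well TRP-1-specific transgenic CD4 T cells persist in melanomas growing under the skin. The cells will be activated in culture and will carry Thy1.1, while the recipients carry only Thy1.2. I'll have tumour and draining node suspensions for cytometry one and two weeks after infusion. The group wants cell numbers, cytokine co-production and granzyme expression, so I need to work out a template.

I should identify live donors by Thy1.1 and look at CD4 only afterwards. My reason comes from SMARTA cells in cyclophosphamide-treated mice with melanoma lung metastases, where many donors are CD4-negative within a week. That subset co-produces cytokines less often and, at around two weeks, expresses granzymes more often. Starting from CD4 there lowers the count, inflates polyfunctionality and hides cytotoxic potential.

So I'll record input purity and CD4 staining, leave out CD4 beads at harvest, and place the Thy1.1 boundary using uninfused mice. Unstimulated aliquots will give me the CD4 split. Splenocytes with and without digestion will show whether my enzymes strip CD4.

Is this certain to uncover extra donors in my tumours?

No. Both my specificity and my tumour site differ from those in which the pattern is established. But Thy1.1 identifies donors whether or not they display CD4, so plotting CD4 within that gate will tell me.

Wherever the negative fraction is negligible, a CD4 gate will do for that tissue and week. Everywhere else, I'll report numbers and function for total donors and each subset.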